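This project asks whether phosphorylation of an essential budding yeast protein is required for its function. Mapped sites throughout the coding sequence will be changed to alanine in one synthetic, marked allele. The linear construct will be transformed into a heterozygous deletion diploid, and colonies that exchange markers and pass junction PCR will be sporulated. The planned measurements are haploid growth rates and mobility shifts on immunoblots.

No phenotype will be interpreted until the final haploid's genotype is established. Marker exchange and junction PCR locate the marker, and plasmid sequencing verifies the input. Neither excludes loss of substitutions through recombination or repair involving the wild-type homolog. Such losses favor normal growth, and their frequency is not established, so we will check each strain directly.

1. We will amplify and sequence the entire gene from genomic DNA of haploids derived from several independent transformants. Every substitution will be scored, with particular care near fragment ends and far from the marker. Mixed peaks will prompt a search for an additional wild-type copy.

2. Tetrads will be scored for four viable spores and 2:2 marker segregation. If marked spores die, we will sequence the integrated allele in the parent diploid, because it may be the complete mutant.

3. Strains will be reported by the substitutions they carry. Reverted sites will count as untested, and reversion will not be taken as evidence of importance.

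4. If sites keep reverting, the complete allele and its native promoter will be introduced on a centromeric plasmid, which needs no integration. After sporulation, haploids carrying both deletion and plasmid will be sequenced again. Because copy number varies, the comparator will be the wild-type gene on the same vector.

5. For at least three independent samples, we will divide shifted signal by the protein's total signal and normalize to wild type on the same gel. This ratio is only a proxy for phosphorylation, and some shift may persist.

6. We will look for subtle defects in pathway kinetics, in localization, and in backgrounds that disable parallel pathways.

Normal growth of a verified strain will support the conclusion that phosphorylation at the confirmed sites is unnecessary under the tested conditions. Unmapped sites may still matter.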